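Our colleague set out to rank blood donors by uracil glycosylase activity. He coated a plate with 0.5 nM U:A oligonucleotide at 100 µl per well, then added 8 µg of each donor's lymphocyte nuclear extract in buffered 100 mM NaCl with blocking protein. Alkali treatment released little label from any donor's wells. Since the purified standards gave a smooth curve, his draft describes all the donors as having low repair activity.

The draft's conclusion is premature because the reactions contained no competitor DNA. Nuclear extract supplies DNA-binding proteins that probably shield a sparse substrate. Expect weak cleavage that worsens beyond about 0.5 µg per well, although that boundary is approximate. His standards lack those proteins and would look good regardless.

He should rerun the plate with herring sperm DNA at 1 µg/ml throughout, including the standards. Each extract needs several loads up to 8 µg. After converting signals through the standard curve, he should rank donors only where activity per microgram is constant. If it still drops with load, he should titrate competitor at 8 µg and take the lowest concentration that maximizes cleavage without shifting the standards.

To check the original plate's conditions, he can expose fresh wells to extract in the old buffer, then add excess purified glycosylase before alkali. Less cleavage than in wells that never saw extract points to inaccessible substrate. Finally, any recovered activity should spare lesion-free DNA and, where UNG dominates, largely disappear with uracil glycosylase inhibitor.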